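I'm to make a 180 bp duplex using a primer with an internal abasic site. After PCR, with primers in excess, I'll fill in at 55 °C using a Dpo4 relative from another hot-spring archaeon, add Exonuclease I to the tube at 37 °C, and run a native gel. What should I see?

One enzyme will still be sitting with its substrates during the next step. Reactions don't end because I've moved on, so starting material dwindles and products build. NAD+ can rise even in frozen water extracts of dried blood, probably because surviving enzymes keep making it.

Here the starting material is spare primer, whose fading I could mistake for digestion. Dpo4 itself works at 37 °C, where primers pair through short matches, and extends them into dimers that Exonuclease I can't digest. I suspect its relative will too, leaving an extra short band.

Unless denaturing PAGE with SYBR Gold shows no primers after PCR, I'll column-purify straight after fill-in to remove polymerase and dNTPs, add ThermoPol buffer to 1X, and then digest. Running a directly digested aliquot alongside should settle my suspicion.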